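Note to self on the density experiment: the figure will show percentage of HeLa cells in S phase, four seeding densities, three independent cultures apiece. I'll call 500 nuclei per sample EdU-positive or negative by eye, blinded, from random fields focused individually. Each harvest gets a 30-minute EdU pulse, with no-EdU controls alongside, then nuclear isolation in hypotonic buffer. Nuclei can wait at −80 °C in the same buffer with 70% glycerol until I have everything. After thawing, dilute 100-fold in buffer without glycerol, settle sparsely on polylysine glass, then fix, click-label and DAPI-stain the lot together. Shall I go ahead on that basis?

The samples will spend different lengths of time in the freezer, so could an early harvest read differently from a late one? EdU is covalently incorporated into DNA during the pulse. Lysis dilutes away the nucleotides needed for further synthesis, and cold storage will not erase the label. Glycerol protects the unfixed nuclei, and the measurement needs neither enzyme activity nor fine chromatin structure to survive.

Do all nuclei reach the glass equally? In 70% glycerol they would settle very poorly, which might favour larger ones from later in the cycle. A hundredfold dilution leaves only 0.7%, however, so viscosity and density are close to those of plain buffer. Some size dependence remains in any settling step, but nothing here suggests a substantial bias. That trace of glycerol should not hinder attachment or fixation either.

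Might nuclei from crowded cultures be smaller, flatten differently or incorporate less EdU? That would matter for comparing intensities. Here each nucleus gets a yes or no, and thirty minutes normally labels replicating HeLa nuclei well above background. Individual focusing accommodates differences in height, sparse settling prevents overlap, and the no-EdU controls show what negative looks like. Staining together and scoring random fields blind deal with batch and observer effects.

Are isolated nuclei a fair stand-in for cells? Mitotic cells without an envelope will drop out, but they make up only a few percent of an unsynchronised culture. The resulting shift in the denominator is small beside any density effect this experiment could resolve.

As for that resolution, 500 nuclei give a counting standard error of about two percentage points per sample, and three independent cultures capture variation between replicates. That suits a figure meant to show an appreciable change across four densities.

The differences that storage and handling could introduce mostly affect shape and brightness, and your count depends very little on either. Go ahead as written.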